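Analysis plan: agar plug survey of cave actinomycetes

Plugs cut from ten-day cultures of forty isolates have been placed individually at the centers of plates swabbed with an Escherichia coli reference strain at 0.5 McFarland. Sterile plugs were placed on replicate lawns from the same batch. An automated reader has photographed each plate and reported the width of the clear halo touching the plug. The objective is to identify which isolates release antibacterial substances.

Activity will be assessed across the entire lawn. An indicator can grow beside a source yet be suppressed farther away, so a plate with a detached ring of clearing could receive a halo width of zero.

1. We will confirm that the sterile-plug lawns are uniform and use their variation to set the threshold for thinning.
2. Each image will be read from plug edge to plate margin, with successive rings classed as normal, impaired or bare relative to controls.
3. Ring width will equal outer distance minus inner distance. Bare and impaired widths will be summed separately.
4. Plates with better growth inside an affected ring will be flagged, noting whether that growth is confluent or scattered. These isolates will be retained and retested on fresh lawns, where real inhibition should return at a similar radius.

An isolate will be reported as inactive under these conditions only if its whole lawn matches the controls. Halo width will suffice wherever normal growth surrounds a single central clearing.

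This precaution rests on limited observations from streak plates. The images and retests will show whether such rings occur here.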